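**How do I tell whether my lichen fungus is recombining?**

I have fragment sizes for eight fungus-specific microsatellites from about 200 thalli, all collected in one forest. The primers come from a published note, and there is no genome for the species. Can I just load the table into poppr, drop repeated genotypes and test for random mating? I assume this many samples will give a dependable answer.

**Best answer:** First check that those eight columns are separate loci. Panels built without a genome sometimes amplify one region twice. Such markers are inherited as a unit but permuted separately, so r̄d (the standardized index of association) can wrongly reject random mating. Dropping clones won't fix that, and a large sample increases the risk. With equally variable markers, one perfectly redundant pair out of your 28 pairs adds roughly 1/28, or 0.04.

Since you cannot map the primers, clone-correct provisionally, run `pair.ia`, and cross-tabulate alleles between markers. Look for pairs that stand far above the rest. A constant size difference suggests the same repeat measured twice.

Return to the full table and keep one marker per suspect pair, favoring clean scoring, then few missing calls, then diversity. Recompute genotypes, make sure their accumulation curve plateaus, and clone-correct again. Run `ia(x, sample = 999)` on the full and corrected versions, giving priority to the corrected one. Then try the other member of each pair.

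If significance needs both partners present, redundancy is the likely cause. Pairwise association cannot prove physical linkage, though, so present the removals as a sensitivity analysis.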